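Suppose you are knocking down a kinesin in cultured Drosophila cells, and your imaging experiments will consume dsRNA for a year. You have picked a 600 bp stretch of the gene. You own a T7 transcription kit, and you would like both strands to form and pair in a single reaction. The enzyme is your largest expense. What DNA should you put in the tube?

Most of you drew one target with two arrows pointing inward. That works, but expect only a fraction of the possible yield, perhaps a third or less. The likely reason is that polymerases meet head-on, although that explanation is inferred.

Now draw the arrows back to back, about 225 bp apart, and give each its own copy of the target. This is a divergent template. Write both copies in the same direction. The leftward polymerase then makes antisense, the rightward one makes sense, and they never face each other.

At each far end, add three tandem terminators, such as T7, rrnB T1 and T7. Open the plasmid in its backbone, transcribe 250 fmol per 20 µL for two hours at 37°C, and add DNase and RNase T1 before cleanup. Why the RNase? Terminators leave ragged single-stranded tails, and you need those removed to get a cleaner duplex than run-off provides.

Only then measure your yield, and look for slow multimer bands on a native gel. Remember that this advice concerns the test tube. Inside E. coli, inward arrows do somewhat better at this length.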